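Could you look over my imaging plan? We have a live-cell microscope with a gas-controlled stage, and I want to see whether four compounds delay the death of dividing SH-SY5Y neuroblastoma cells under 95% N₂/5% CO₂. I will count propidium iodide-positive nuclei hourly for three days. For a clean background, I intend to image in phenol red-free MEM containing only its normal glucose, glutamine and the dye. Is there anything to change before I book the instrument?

Add 10% fetal calf serum to that medium. Without it, you may film three days of survival and have no deaths to delay. Serum drives protein synthesis, a major ATP expense, whereas resting cells can apparently get by on glycolysis. This applies whichever instrument detects the damage.

Grow the cells in full serum until the run. Gas the complete imaging medium for about 15 hours, then apply it with dye and treatments just before closing the stage. Deal with background by image subtraction, and express dead cells as a fraction of all cells.

Use your first booking to compare hypoxia and normoxia, each with and without serum. The effect is known from one line and reports are mixed, with some non-neuronal tumour lines dying more when serum is cut. Inspect 24, 48 and 72 hours, and pick conditions giving clear but partial killing.

Include 5 µg/mL cycloheximide, which should protect by blocking translation. If a compound delays death, measure protein synthesis, because it may be saving ATP in the same way.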